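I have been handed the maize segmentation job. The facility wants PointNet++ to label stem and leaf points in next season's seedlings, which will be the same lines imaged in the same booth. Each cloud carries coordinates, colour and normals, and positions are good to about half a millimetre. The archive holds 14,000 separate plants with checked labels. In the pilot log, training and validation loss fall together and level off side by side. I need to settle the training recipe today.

With 14,000 labelled plants and matching loss curves, I see no sign of memorisation. If I had only a few dozen clouds with colour and normals, and validation loss were climbing, I would search coordinate jitter up to 12% of plant height or beyond, because noise that destroys organ shapes can help an overfitted network find stems. Here there is no such overfitting to cure. I will keep the usual jitter of about half a millimetre, train as planned, and check stem F1 on untouched plants.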